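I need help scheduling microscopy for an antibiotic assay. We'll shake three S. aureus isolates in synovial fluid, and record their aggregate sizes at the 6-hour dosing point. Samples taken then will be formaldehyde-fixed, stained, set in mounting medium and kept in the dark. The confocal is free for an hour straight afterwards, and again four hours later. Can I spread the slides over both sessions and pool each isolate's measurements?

Photobleaching during the wait is what most people would ask about, but your slides stay in the dark. More interesting is that samples meant to represent one moment will be examined hours apart. If a specimen keeps developing, a delay changes what it represents.

In live, shaken synovial cultures, four hours can take S. aureus from 5–30 µm aggregates to visible clumps. Both occur in joints and may respond differently to drugs, which is why dosing is timed by size and both are tested before generalising. That progression needs cells that can grow or gather, however, and yours will be dead and held in place. The later slides will still show the 6-hour state.

Book both sessions and pool by isolate as usual. Labs differ over how quickly aggregates form, so read your measurements as the check on which size each isolate had reached when the antibiotic went in.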